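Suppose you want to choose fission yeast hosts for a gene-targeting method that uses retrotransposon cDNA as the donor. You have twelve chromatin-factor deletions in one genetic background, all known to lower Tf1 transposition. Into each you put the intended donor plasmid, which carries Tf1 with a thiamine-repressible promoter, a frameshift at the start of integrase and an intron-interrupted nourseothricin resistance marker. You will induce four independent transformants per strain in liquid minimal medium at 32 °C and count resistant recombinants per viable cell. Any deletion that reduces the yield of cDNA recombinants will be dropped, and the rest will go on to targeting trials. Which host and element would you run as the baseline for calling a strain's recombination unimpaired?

All twelve deletions lower Tf1 transposition, but that defect could lie anywhere from transcription to integration. The donor has a frameshift at the start of integrase, so it should still make Gag, protease and reverse transcriptase, which lie upstream. Resistant colonies should therefore come from cDNA that recombines without integrase.

My first instinct for a transposition experiment would be an intact element in a wild-type host. Here, though, that element would yield resistance through both integration and recombination, while the test strains have only the second route. A perfectly competent deletion could look impaired against it and be discarded. Since every deletion already carries the frameshifted donor, the matching comparison is that donor in the undeleted parent.

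Could the plasmid confer resistance without making cDNA? The intron should keep the marker inactive until a spliced transcript has been reverse transcribed, so I expect little background. An element lacking reverse transcriptase would define that floor, but could not tell me what normal recombination looks like. Endogenous Tf2 offers homologous sequence, but the shared background gives every host the same copies.

A chromatin deletion might also weaken the promoter or reduce cDNA synthesis. That would confuse a claim about mechanism, but the decision concerns yield from this donor, so such a host would be fairly dropped. Counting per viable cell handles differences in survival, and four transformants should expose an odd plasmid isolate. Some recombinants may involve the plasmid instead of a chromosome, which the later targeting trials will sort out.

My baseline would be the undeleted parent of the same background, carrying the identical integrase-frameshift plasmid, with four independent transformants induced without thiamine at 32 °C. I would include it in every induction batch so that daily variation cannot pass for a defect, and advance deletions whose yields fall within or above its replicate range. I am confident that this is the right reference, though small reductions may escape detection.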